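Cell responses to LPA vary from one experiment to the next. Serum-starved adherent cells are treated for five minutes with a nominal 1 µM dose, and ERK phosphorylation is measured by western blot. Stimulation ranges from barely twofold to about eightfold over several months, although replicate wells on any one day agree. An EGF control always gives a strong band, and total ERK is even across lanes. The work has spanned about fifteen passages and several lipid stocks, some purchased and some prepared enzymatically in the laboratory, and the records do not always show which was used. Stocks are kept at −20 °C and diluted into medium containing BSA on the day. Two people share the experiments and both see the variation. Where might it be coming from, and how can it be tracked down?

My best bet is that the LPA dose actually delivered varies between stocks. Agreement between replicates and even total ERK argue against pipetting or loading. Homemade stocks may be misquantified, and any stock can degrade, stick to tubes or redissolve incompletely.

Next comes the state of the cells. Passage, confluence and starvation alter both LPA responsiveness and basal phospho-ERK, which a strong EGF band does not control for. Check your old blots: if the weak days have darker untreated lanes, the baseline is moving. BSA is the third suspect, since it binds LPA and ordinary grades can carry active lipids.

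To separate these, test every surviving stock against a fresh purchased one on a single day, at 0.01, 0.1 and 1 µM, with a BSA-only control. Include early and late passage cells with the fresh stock. If stocks differ, check them by phosphorus assay and TLC, then correct the concentration or discard them. If passages differ, thaw fresh cells and narrow the passage window. If neither does, compare BSA lots and run a 2 to 15 minute time course.

From then on, use single-use aliquots of one quantified stock, one lot of fatty acid-free BSA at 0.1%, and fixed seeding and starvation schedules, recording each. Run a common stimulated lysate on every blot, because fold changes over a faint baseline are inherently noisy.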